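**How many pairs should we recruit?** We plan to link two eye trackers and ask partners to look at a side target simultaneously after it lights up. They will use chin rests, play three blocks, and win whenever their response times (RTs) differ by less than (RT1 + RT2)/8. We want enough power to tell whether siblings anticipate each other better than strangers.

**Best answer:** Your power calculation assumes that the score reflects one ability. When an unrelated habit also raises a score, the group with that habit looks better, however large the sample. Tumour spheroids offer an example: a supposed stress dye gives more total light in untreated spheroids, simply because they contain more living tissue.

Your extra ingredient could be reflexive glancing, which has similar timing in different people. If siblings do more of it, you might report rapport that isn't there.

In button games, this rule lets two people win by racing without coordinating. Reports are mixed, and eyes need their own check, so pilot racing against coordinating first. Include a smooth speed penalty: below 1.6 s, use A = (exp(RT) − 1)/2.5, in seconds, and otherwise A = RT. Require a raw gap below (A1 + A2)/8. Tell participants that quick responses make the task harder, keeping the formula and breakpoint private. Tighten the fast margins if racers keep up, and calculate your sample size from the final version.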